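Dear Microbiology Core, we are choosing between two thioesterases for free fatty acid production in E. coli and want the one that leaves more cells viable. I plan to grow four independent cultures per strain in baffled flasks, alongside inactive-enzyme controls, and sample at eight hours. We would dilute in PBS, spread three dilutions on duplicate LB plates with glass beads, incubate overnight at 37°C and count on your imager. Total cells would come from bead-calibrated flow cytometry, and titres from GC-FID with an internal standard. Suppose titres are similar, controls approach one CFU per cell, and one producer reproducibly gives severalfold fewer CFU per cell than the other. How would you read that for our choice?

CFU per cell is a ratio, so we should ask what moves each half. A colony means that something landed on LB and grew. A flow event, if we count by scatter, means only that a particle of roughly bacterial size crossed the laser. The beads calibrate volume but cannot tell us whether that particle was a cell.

Stray particles would have to outnumber cells to explain a severalfold gap, though, and would leave CFU per millilitre unchanged, so your data can already flag that.

Does a missing colony mean a dead cell? It means only that nothing grew to visible size overnight. Cells stressed by fatty acids may need lengthy repair before dividing, and different product mixtures could impose different delays at equal titres. Healthy controls would miss this, while replicates would faithfully repeat it. We risk ranking recovery speed, and the apparently worse producer might have more survivors.

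We should treat the overnight counts as provisional and keep all the plates at room temperature, protected from drying. We would mark new colonies daily, allowing about a week, until neither strain adds any for two days, and only then choose on CFU per cell.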